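Reagents can react beyond their assigned job and leave products that we misread. Take aryl azides, often thought inert until given copper and an alkyne. At millimolar levels, one such dye attaches to a reactive protein cysteine unaided. What generalizes is that signal can arise without the ingredient supposed to control it.

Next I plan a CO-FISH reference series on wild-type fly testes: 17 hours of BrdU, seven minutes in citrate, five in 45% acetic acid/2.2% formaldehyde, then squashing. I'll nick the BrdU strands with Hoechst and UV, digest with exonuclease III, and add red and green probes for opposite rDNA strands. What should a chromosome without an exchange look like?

I'm also treating a reactive chemical as a bystander, when it could open a second route to signal. My azide is the acetic acid, and BrdU is the supposedly essential partner. Acid probably breaks either strand, letting digestion begin without BrdU. Ideally I'd see one red sister and one green, but I could get both colours on each and mistake that for exchange. I can't predict how strongly.

Five minutes in 45% acid can be enough for BrdU-independent signal in this tissue. I'll fix in 13% acetic acid/4% formaldehyde for 4–5 minutes instead, and run unlabelled testes throughout. Those should stay dark, and if they don't, I'll test lower acid before collecting reference images.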